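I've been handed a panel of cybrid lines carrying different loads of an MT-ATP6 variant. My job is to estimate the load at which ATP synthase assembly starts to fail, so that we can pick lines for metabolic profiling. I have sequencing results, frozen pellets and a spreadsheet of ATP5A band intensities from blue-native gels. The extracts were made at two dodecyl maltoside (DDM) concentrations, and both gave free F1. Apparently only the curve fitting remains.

F1 knocked off a complete enzyme by Coomassie G-250 looks like F1 that never joined Fo. My spreadsheet could therefore understate assembly and put the threshold in the wrong place. The two DDM concentrations don't reassure me, since the dye was there both times.

Could I adjust the numbers? There's no accepted factor, the evidence is only qualitative, and the lines may differ in how easily their enzyme splits. I need new values from high-resolution clear-native PAGE.

I'll extract the pellets at one DDM-to-protein ratio and load with glycerol and Ponceau S, leaving Coomassie out of everything. Charge will come from 0.05% sodium deoxycholate plus 0.02% DDM in the cathode buffer. I'll run cold, keep the front on the gel and blot for ATP5A. For each line, I'll plot the roughly 610 kDa signal over the whole-lane signal against variant load.

Before fitting, I want to see almost no F1 in the wild-type cybrid, and I'll put one extract through both gel systems to look for dye-dependent F1. These blots are semi-quantitative, so I'll give the threshold as a range.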